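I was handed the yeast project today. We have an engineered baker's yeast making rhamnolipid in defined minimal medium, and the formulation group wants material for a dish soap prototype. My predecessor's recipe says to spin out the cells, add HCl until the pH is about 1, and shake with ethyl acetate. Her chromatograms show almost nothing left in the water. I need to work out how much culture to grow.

That pH of 1 worries me. Excess acid encourages an interphase, probably protein, that holds product, so her empty water doesn't prove good recovery. Too little acid also causes trouble. I'll aim for pH 3, but that figure rests on limited bacterial evidence, so I'll extract triplicates at pH 2, 3, 4 and 5. Using HPLC concentrations and measured volumes, I'll divide the mass in the ethyl acetate by the starting mass. I'll choose the pH with the best recovery and cleanest boundary, and only then size the culture.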